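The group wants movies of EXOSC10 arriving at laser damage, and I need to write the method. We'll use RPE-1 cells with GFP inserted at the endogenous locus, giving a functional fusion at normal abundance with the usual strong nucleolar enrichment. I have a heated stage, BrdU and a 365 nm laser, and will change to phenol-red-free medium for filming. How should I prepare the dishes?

Overexpression artefacts would normally top my list, but this fusion is at its native level. That leaves me trying to film a thin line beside very bright bodies holding most of the same protein. Such bodies take up the camera's range and probably keep the mobile supply low. I suspect the nucleoli would make arrival look weak or absent.

For stained HeLa cells, the answer is to move EXOSC10 into the nucleoplasm with 40 nM actinomycin D an hour before irradiation. Live RPE-1 cells will need a pilot, starting there and settling on the lowest dose that redistributes the GFP. It has to act selectively on RNA polymerase I, as recruitment suffers when polymerase II is inhibited.

I'll sensitize overnight with 10 µM BrdU, stagger the drug additions, and put the same concentration in the filming medium. Movies will run for at least 30 minutes, with a drug-free dish for comparison and a drug-only dish stained for γH2AX. Since I'm changing the available pool, I'll report any arrival times as measured after nucleolar release.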